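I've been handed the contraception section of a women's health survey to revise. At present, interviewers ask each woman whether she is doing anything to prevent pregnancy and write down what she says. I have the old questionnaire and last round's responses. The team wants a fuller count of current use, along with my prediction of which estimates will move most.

Most people would first add probes for withdrawal and periodic abstinence, trusting women to volunteer clinic methods. But that could leave substantial modern use hidden, since naming implants and injectables sometimes doubles their reported use. I'll ask everyone about every unmentioned method and record those answers separately. Counting only each woman's most effective method, I expect modern use to gain more percentage points. Counting every method, it could still rival the traditional gain. Others' findings are mixed, so I need to check both comparisons in a local pilot.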